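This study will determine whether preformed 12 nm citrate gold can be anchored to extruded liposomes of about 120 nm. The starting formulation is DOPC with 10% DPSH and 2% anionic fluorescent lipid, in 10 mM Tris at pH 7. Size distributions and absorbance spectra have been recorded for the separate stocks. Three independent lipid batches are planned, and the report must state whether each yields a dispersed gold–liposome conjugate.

**Charge requirement.** Each batch must have a positive zeta potential before it receives gold. This is the deciding step, because DPSH's phosphate should put the starting formulation near −35 mV. With little salt present, citrate particles would be repelled before reaching the thiols. We will measure the potential in Tris and reformulate negative batches to approximately 65:25:10 DOPC/DOTAP/DPSH by mass, retaining the label and aiming for around +38 mV.

**Conjugation.** We will introduce 100 µL of extruded vesicles at 3 mg/mL into 220 µL of stirred colloid containing roughly 1 mM gold atoms. Stirring will continue for two hours at room temperature. A ratio series will identify the greatest loading without aggregation.

**Alternative route.** If DOTAP is unacceptable, the original vesicles at 9 mg/mL will receive 1 M HCl until they read positive, possibly near pH 2. They will enter the gold at the same volume ratio, 50 µL every three minutes. Two hours of stirring, overnight dialysis against cold Tris and a pH check will follow. Gold alone will never be acidified, as it clumps rapidly.

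**Acceptance criteria.** Relative to vesicle-only and gold-only references, a batch must meet all applicable conditions:

- The Z-average increases by approximately 15–45 nm.
- Polydispersity remains around 0.2 or lower, without a distinct gold or aggregate population.
- For DOTAP batches, the plasmon maximum moves about 10 nm to longer wavelength after subtraction of the liposome spectrum, and zeta potential drops toward +15 mV.

Final zeta potential will not be scored for acid-treated batches. Movement of the fitted vesicle peak alone will not count, since unbound mixtures can show it.

**Interpretation.** The thresholds have a narrow basis of one gold size and two formulations, so they are provisional. Passing will not imply complete coverage. Support for Au–S bonding is indirect, and DOTAP itself can hold gold, so any covalent claim will require a matched control lacking thiol.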